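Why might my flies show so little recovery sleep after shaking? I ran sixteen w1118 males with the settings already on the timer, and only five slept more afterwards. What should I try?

My first suspect is that the inherited settings didn't keep them awake, since flies can sleep between widely spaced shakes and get used to regular ones. Check each fly's sleep during the shaking night against its baseline. You want about 90% lost, although shaking can itself trigger beam counts, so watch a few flies too.

1. If they slept through it, use about 2 seconds of shaking at random within every 20 seconds, for the whole 12 hour night. Clamp the monitor firmly and check that the timer actually runs overnight.
2. If they lost sleep, check your measurement window. Males already sleep through much of midday, leaving little room for extra. Stop at lights-on and compare the first 3 to 6 hours with the same hours of each fly's baseline. Expect only part of the lost sleep to return.
3. If they stay agitated, climb poorly or die, the shaking is too harsh, so reduce its strength.

For the next run, use about 32 males aged 4 to 7 days per group, with a day to settle, two baseline days and unshaken controls kept away from the vibration. Avoid opening the incubator on the recovery morning.

If rebound stays weak despite good deprivation, run females and Canton-S alongside. Females have more room for daytime rebound, and Canton-S will show whether your w1118 stock is just a weak responder.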